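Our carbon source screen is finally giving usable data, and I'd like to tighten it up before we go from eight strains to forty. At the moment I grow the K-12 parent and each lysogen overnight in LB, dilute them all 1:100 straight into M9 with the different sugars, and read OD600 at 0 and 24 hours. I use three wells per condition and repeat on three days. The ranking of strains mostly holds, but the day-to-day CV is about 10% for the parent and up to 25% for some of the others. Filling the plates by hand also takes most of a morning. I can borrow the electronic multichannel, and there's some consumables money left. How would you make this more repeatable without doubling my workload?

I'd fix the inoculum first, since a straight 1:100 dilution carries over LB and varying numbers of live cells. Some lysogens, such as those of the O104:H4 Stx2a phage, can crash overnight in LB, probably through induction. Preculture to exponential phase in M9 with 0.2% glycerol (try glucose if any lyse) in a deep-well block, wash once in carbon-free M9, and start at OD600 0.01.

Spend the money on blocks, reservoirs and breathable seals. Array the strains as single-use frozen stocks, prepare one batch of each medium, and dispense with the multichannel. Keep three days but drop to two wells, since days matter more. Fill the edges with water, vary positions, and include the parent and no-carbon controls on every plate, reporting values relative to the parent.

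Trial this on your eight strains with full curves, because a 24-hour reading can hide lag or lysis. Before blaming metabolism for a low yield, check by qPCR whether phage copies per chromosome rise between starter and final culture on that sugar.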